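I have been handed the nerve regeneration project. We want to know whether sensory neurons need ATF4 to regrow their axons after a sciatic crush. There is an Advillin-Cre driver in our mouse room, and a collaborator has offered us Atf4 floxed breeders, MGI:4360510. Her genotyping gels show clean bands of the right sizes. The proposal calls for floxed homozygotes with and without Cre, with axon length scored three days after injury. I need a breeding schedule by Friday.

What does this comparison rest on? My Cre-negative mice must make normal ATF4, and with this allele they probably won't. MGI:4360510 has been reported to act as a null without Cre because its loxP cassette disrupts the splice donor after exon 1. I could compare two deficient groups and wrongly decide that regeneration doesn't need ATF4. Her gels would not reveal that.

The evidence is limited to one colony, with protein examined in one tissue, so I'll assume a null and give this stock a chance to prove otherwise.

Before importing, I'll ask how her Cre-negative homozygotes compare with wild types and request DNA and tissue. I'll sequence across each insertion and align the reads with the normal gene, including the splice sites of noncoding exons. Even if the selection cassette is gone, the junction may remain damaged.

If we import, my first cross will be between heterozygotes without Cre. I'll test the homozygote share at weaning against 25%, track survival, and watch for small eyes and low weight.

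The deciding experiment is a blot of injured ganglia from homozygous and wild-type littermates. Resting tissue has too little ATF4 to tell them apart. I'll subtract background, normalize to loading, and divide the injured homozygote signal by the injured wild-type signal, using several wild types to see normal variation. Phosphorylated c-Jun can confirm the injury response. I'll also check ATF4 targets and run RT-PCR across the first splice junction. If the wild types are blank too, I need to fix my assay.

A ratio near one, healthy mice and protein loss after Cre would let the proposal stand. A partial shortfall would mean wild-type controls in every experiment. Near zero, this line is useful only as a whole-body knockout, and I'll need another validated allele or neuron-targeted knockdown.

Friday's schedule will hold the Cre crosses until I have that ratio.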